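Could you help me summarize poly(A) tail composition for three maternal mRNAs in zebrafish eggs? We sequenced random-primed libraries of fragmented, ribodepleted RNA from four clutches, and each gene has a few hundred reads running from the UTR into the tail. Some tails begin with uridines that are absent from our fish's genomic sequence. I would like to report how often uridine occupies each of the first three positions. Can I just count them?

Yes, count them. Uridine at the start of a tail can be greatly overstated when tails are amplified between a ligated 3′ adapter and a gene-specific primer, and such results need confirming with a different preparation. Your random-primed libraries never went through that step, and their junction reads suit your question.

Keep the genome-checked boundaries and apply your usual quality filters. For each gene and position, divide the uridine count by the number of tails reaching that position. Report the counts and fractions by clutch, and go ahead with your figure.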